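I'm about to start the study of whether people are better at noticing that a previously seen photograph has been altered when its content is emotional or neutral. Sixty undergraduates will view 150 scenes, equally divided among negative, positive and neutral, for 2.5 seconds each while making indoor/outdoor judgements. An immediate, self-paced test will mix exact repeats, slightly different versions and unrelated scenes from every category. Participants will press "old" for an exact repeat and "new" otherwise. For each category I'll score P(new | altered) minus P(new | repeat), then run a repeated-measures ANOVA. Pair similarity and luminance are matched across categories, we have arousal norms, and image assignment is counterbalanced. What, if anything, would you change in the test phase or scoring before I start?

Each scene gets 2.5 seconds of viewing under an indoor/outdoor task. Emotional content may draw attention differently, but that is part of the effect of interest. Matched similarity and luminance deal with the obvious stimulus confounds, counterbalancing handles particular images, and the norms allow arousal to be examined. An immediate test limits the claim to short delays without invalidating it.

At test, an altered photograph can go three ways. The participant can recognise the scene and notice the change, recognise it and miss the change, or fail to recognise it at all. The first and third both produce "new", although only the first is the noticing that the study is about.

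Subtracting "new" responses to repeats looks as though it should fix that, so I will work it through. In a simple case without guessing, forgotten scenes contribute equally to both terms and cancel. What remains is the probability of recognising the scene multiplied by the probability of detecting the change once it is recognised. If people recognise 90% of negative scenes and 70% of neutral ones, and notice half the changes in each, the scores are 0.45 and 0.35. The ANOVA could then report an emotional advantage with identical noticing.

The unrelated scenes help estimate willingness to say "old", but cannot reveal why any particular altered scene was rejected. Since emotion could plausibly affect scene memory and detail memory differently, I would want the responses themselves to separate them.

I would change the test to three responses, "identical", "altered" and "new". For each category, I would score the proportion called "altered" among altered scenes recognised as either identical or altered, subtracting the corresponding proportion for repeats, and keep the ANOVA. As one check, I would compare "altered" responses to unrelated scenes across categories for guessing. I am confident this answers the question more directly, though I cannot say which way emotion will act.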